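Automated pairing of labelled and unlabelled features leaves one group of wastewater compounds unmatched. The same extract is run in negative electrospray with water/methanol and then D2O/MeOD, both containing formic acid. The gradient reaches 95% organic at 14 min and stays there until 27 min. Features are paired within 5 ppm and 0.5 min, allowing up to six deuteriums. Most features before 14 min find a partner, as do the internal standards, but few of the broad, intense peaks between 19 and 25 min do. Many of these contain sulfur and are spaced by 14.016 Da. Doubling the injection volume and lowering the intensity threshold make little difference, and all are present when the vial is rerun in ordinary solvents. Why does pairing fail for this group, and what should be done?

Pairing most likely fails because these compounds elute much earlier in the deuterated eluents, far outside your 0.5 min tolerance. Surfactants with a polar head and long apolar tail that normally elute in the methanol hold can move forward by up to about 10 min in D2O/MeOD, bunching into sharper peaks near the gradient's end. The mechanism is uncertain, but isocratic elution probably exposes solvent differences that the gradient compresses, so internal standards eluting earlier would not reveal the problem.

Sulfur and the CH2 spacing suggest anionic surfactants, probably linear alkylbenzene sulfonates or alkyl sulfates. These lose their only exchangeable hydrogen on ionisation, so expect the same m/z in both runs.

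1. Extract several of the original masses from the raw deuterated data with no time restriction, looking first at about 14 to 17 min. For alkylbenzene sulfonates, try m/z 297.153, 311.169, 325.184 and 339.200. Finding the same homologue pattern displaced in time confirms the cause.

2. If they are displaced, pair the features after 14 min separately. Search from about 12 min to beyond each normal retention time, since some may not move, then narrow this with a retention correction fitted to the homologues. Use the same range for MS/MS. Keep the 5 ppm limit and require matching elution order, similar relative areas and consistent fragments, such as m/z 183.012 for alkylbenzene sulfonates (which may pick up deuterium in the collision cell). Retain the tight window for earlier features.

3. If they are at the expected times, check that the search permits zero deuteriums and that the peak picker accepts such wide peaks. Isomer clusters may be split differently in each run, so integrate each cluster as a whole.

4. Only if they are absent throughout, check whether they elute after the hold ends. Extend the 95% hold by 10 to 15 min, keep acquiring, and follow with a blank to check for carryover.

For future batches, add a late eluting surfactant standard to both runs as a retention anchor, since the shift needs checking on your own column. If this group matters routinely, a C8 column or stronger organic eluent may bring it into the gradient. Return to the original injection volume, since overloading broadens these peaks, and check a procedural blank because detergents are common laboratory contaminants.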